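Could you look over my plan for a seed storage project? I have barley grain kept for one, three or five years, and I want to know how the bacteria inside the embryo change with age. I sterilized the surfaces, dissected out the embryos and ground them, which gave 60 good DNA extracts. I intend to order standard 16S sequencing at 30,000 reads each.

Hold the full order. Your extracts are nearly all barley DNA, and standard primers may spend almost every read on plastid and mitochondrial rRNA genes.

First amplify a few extracts with the chloroplast-discriminating V5–V7 pair 799F/1193R. Cut out the bacterial band, leaving the longer mitochondrial product, then sequence and classify it. Experience differs between labs: this can remove nearly all host reads or leave over 90%, so test your embryos. If few remain, keep that protocol.

Otherwise, see which organelle is responsible. A mitochondrial blocker alone can suffice when the primers already exclude plastids, but block both if both persist. Design oligos that match your barley's organelle genes exactly and bacteria poorly, melt above the primers, and end in a 3′ C3 spacer to prevent extension. Add them to the first PCR at five to ten times the primer concentration, then tune that alongside annealing temperature. Retain size selection.

Sequence about three extracts with and without blockers, plus a blank, and look for lost taxa. Finally, divide the bacterial depth at which rarefaction flattens by your lowest bacterial fraction, and budget that many filtered reads per sample.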